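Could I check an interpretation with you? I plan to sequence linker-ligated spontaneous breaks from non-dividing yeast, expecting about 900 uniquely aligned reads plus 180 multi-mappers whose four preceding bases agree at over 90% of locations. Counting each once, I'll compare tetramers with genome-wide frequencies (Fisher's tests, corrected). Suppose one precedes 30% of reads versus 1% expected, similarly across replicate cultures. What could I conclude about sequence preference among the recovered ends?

Let's put the counts on the board. We have 1,080 reads, so 30% is about 324, against about 11 expected. Could repeats produce that? Suppose all 180 multi-mappers carried the tetramer. Removing them still leaves 144 of 900 unique reads, or 16%, which is sixteen times expectation. We also count each only once, and their candidate locations nearly always agree on the preceding bases, so uncertain placement hardly affects the sequence assigned.

Next, could the background be wrong? Mappable or recoverable DNA may differ in composition from the whole genome, perhaps shifting a tetramer's expected frequency by roughly twofold. We would need thirtyfold. A chance amplification jackpot could inflate one library, but would not select the same tetramer in separate cultures. Counting distinct positions will tell us whether we have many sites or a few recurrent ones.

So we can conclude that the recovered ends have a strong, reproducible preference for following that tetramer, about thirtyfold over genomic frequency, and multi-mappers cannot account for it. We should show the unique-only figure alongside. The conclusion applies to ends as processed and ligated, with the mechanism that generates the preference left as a separate question.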